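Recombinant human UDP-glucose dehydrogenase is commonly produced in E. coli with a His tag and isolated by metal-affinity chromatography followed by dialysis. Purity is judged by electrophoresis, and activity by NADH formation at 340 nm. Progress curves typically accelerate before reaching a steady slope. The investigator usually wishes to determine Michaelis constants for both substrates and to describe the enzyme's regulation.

Such preparations contain bound UDP-4-keto-xylose, a bacterial metabolite that produces the seemingly intrinsic lag and elevates apparent Km values. Routine washing, dialysis and gel filtration fail to release it, and gels and specific activity fail to reveal it. Before elution, wash the column with glycerol-free **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. Elute, dialyze and verify removal. A concentrated aliquot, boiled and centrifuged, should leave almost no nucleotide absorbance at 262 nm in its supernatant, and unheated enzyme should react without delay.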